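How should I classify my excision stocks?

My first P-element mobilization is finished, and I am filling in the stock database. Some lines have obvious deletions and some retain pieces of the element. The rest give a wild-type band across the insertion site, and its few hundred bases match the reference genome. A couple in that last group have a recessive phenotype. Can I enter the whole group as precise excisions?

Each of your lines descends from a chromosome that transposase cut and the cell repaired. Your read shows the outcome only near the cut. A line can be flawless there yet have gained or lost a handful of bases 1–2 kb away. Repair is the presumed cause, though examples are too few to establish a rate.

For now, enter "element lost, insertion site intact, flanks unsequenced," adding "cause of phenotype undetermined" where appropriate.

To earn the label "precise," a line needs much more sequence. From homozygous DNA, amplify overlapping fragments spanning the promoter, the complete transcript and no less than 2 kb of each flank, roughly 5 kb for a small gene. Read them all, because agarose will hide differences this small. Read the same interval from the parental insertion stock, background strain and other alleles, since mismatches with the reference may simply be old polymorphisms. Reamplify to confirm anything unique to a line, even outside coding sequence.

Test the lines with phenotypes over a deficiency and independent alleles. Failure to complement would suggest that they are the very mutants you wanted.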